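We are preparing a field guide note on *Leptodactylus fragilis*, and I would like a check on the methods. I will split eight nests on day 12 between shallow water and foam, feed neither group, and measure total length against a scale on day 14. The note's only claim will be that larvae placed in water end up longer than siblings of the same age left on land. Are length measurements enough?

Yes, they measure exactly what you intend to claim. Extra work becomes necessary when someone credits the size difference to yolk alone or calculates how efficiently yolk becomes tissue. Unfed larvae of this age have guts full of brown material after two days in water, probably from swallowing something, so those claims require a look at the guts. Your statement concerns only how long the larvae end up. It holds whether the added length comes from yolk, incidental feeding, water uptake or a mixture.

Assign larvae at random within each nest, keep both groups at the same temperature, and measure them at the same age. Photograph each larva lying straight, with the scale in the same plane, and measure from snout to tail tip, ideally without knowing its group.

For each nest, subtract the mean length on land from the mean length in water. Report the average of those eight differences with its confidence interval, treating nests as the replicates. Go ahead with the length measurements as you planned.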